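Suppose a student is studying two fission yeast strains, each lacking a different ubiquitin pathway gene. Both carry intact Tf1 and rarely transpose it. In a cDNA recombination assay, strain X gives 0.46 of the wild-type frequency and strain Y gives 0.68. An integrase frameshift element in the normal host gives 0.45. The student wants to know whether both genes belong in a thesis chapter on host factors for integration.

Recombinants arise when the element is expressed, its RNA is copied into cDNA, and that cDNA reaches the nucleus and recombines with homologous DNA. Integrase catalysis is unnecessary, but the protein itself raises the yield. It may protect cDNA, although that explanation is unproven.

**Question 1. What should the strains be compared with?**

They should be compared with a stable, catalytically dead integrase. A host blocked only at integration keeps the protein's contribution, which the frameshift has lost. Make several active-site substitutions and confirm that they eliminate integration without lowering protein levels. Assay them alongside wild type, the frameshift, X and Y, using the same reporter. Count recombinants per viable cell in liquid cultures, because patches can miss severalfold changes. The substitutions' mean, as a fraction of wild type, is the baseline B. Expect roughly two-thirds, but measure it, since few alleles support that value.

**Question 2. If B is 0.67, how do X and Y score?**

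Divide each strain's relative recombination R by B. Strain X gives 0.46/0.67, or about 0.69, while Y gives about 1.0. Choose a cutoff for R slightly below B, such as 0.60 if allele and replicate variation justify it. Y passes. X is roughly a third short despite matching the frameshift, so it cannot be called integration-specific. Suspect expression, reverse transcription, nuclear import or recombination itself, without excluding an additional integration defect. These ratios are rough guides, since recombination may not be proportional to nuclear cDNA.

**Question 3. What remains before Y goes into the chapter?**

Quantify Gag and integrase in both strains, and set a strain aside if either protein is down twofold or more. Measure mature cDNA by DNA blot, recognizing that this does not show nuclear delivery. Finally, put the frameshift element into Y. Recombination should fall to about 0.45 if integrase protein supplied the extra signal. If Y passes everything, present it as a late-step candidate whose direct role is still untested.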